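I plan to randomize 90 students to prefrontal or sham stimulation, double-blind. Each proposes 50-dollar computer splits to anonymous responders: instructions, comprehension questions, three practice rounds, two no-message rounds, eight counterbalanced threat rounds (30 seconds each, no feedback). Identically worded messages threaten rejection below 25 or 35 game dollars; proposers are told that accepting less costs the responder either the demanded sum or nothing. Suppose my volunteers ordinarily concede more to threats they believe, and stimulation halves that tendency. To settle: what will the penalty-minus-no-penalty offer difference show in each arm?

Let's start with what moves an offer. With the penalty, a responder who accepts less than the demand ends up with a net loss, so rejecting is in their interest and the threat is credible. Without it, accepting any positive offer beats getting nothing, so the same words are cheap talk. When we subtract, we remove shared effects of wording, the number mentioned and general generosity. If credibility did nothing, we would see roughly zero in both arms.

Could we hide a real effect? Many proposers already offer close to half, so a demand of 25 leaves little room for concession. That compresses the difference at 25, but 35 lies well above customary offers, and conceding still leaves the proposer 15 dollars rather than nothing. We should therefore keep useful room there, even if some refuse on principle.

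We might also worry that people believe both messages equally. To erase the contrast, most would have to miss or disregard the penalty. Since it is stated explicitly, with comprehension questions and practice beforehand, that seems unlikely. Partial belief in cheap talk would just shrink the difference, and without feedback nobody learns during the threat rounds that bluffs work.

On your supposition, we expect a positive penalty-minus-no-penalty difference under sham, and a positive difference about half as large under stimulation. As an illustration, 4 dollars would become about 2. We test that as the arm-by-penalty interaction, showing the two demands separately because the separation will probably be clearer at 35.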